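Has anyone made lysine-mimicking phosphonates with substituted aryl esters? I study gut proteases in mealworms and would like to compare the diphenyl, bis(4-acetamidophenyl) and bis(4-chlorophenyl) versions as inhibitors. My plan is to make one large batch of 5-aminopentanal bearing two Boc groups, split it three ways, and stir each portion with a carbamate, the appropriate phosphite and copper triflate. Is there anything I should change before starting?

Best answer: Change the aldehyde first, because that matters most. The second Boc is meant to prevent ring closure, but you would still get no more than about 5% from the condensation, perhaps because the catalyst strips it off. With 5-azidopentanal you can hope for 60–70%. Avoid phthalimide too, as the hydrazine needed later can cleave your esters.

Heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours, extract into ether, and wash away all inorganic azide before it can meet dichloromethane, acid or copper. Oxidise with Dess-Martin periodinane. These small azides are explosion hazards, so forget the large batch, use a shield and do not distil.

Next, treat the three phosphites separately, allowing 16 hours at room temperature. The phenyl one takes copper(II) triflate in dichloromethane, while the acetamidophenyl one takes boron trifluoride etherate in acetonitrile. The chlorophenyl version is an extrapolation, so screen conditions in vials.

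Finish with triphenylphosphine resin in THF for about 72 hours, including water to hydrolyse the iminophosphorane. The yield estimates rest on little precedent, so pilot both stages and check by NMR that the esters survive.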